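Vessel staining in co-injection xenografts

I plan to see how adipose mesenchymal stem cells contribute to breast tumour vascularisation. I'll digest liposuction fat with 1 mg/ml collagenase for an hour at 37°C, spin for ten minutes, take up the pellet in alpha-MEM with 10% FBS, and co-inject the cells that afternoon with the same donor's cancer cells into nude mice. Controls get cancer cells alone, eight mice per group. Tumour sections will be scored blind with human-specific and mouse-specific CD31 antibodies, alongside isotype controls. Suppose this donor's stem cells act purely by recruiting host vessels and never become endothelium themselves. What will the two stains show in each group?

I'll start with what the collagenase releases. Fat is densely supplied with capillaries, so digestion frees endothelial cells and small vessel fragments along with the stem cells. The spin removes floating adipocytes but pellets the rest, and alpha-MEM with serum selects nothing in an afternoon. Adherence and passaging are what normally deplete endothelium, and neither happens here. The injected material is therefore fresh stromal vascular fraction, in which roughly 10 to 20% of nucleated cells may be endothelial.

Would enough survive to matter? A million injected cells would carry something like a hundred thousand endothelial cells, accompanied by supporting pericytes and stromal cells in a tumour supplying angiogenic signals. Fresh adipose endothelium readily reassembles into vessels and connects to the host circulation in immunodeficient mice. Even modest survival would be visible against a negative control. Any CD31 lost during digestion would be remade well before harvest.

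I also wonder about the blood-lineage cells in the pellet. Monocytes and macrophages can stain weakly for CD31 and promote angiogenesis, so they could account for some extra host vessels. However, they should dwindle over weeks and would not form convincing vessel linings, so the mature endothelium is my larger concern.

I expect the cancer-only tumours to show mouse CD31-positive vessels and essentially no human CD31. The co-injected tumours should show more mouse vessels, but also human CD31-positive vessels, some probably perfused or joined to mouse segments, even though no stem cell became endothelium. Isotype controls will be clean, because this staining is real, and it could easily be misread as stem cell differentiation. To test the stem cells themselves, I would sort out CD31-positive and CD45-positive cells, or expand the adherent cells for several passages, and confirm depletion by flow cytometry before injecting. Only then would I expect extra mouse vessels with no human ones.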